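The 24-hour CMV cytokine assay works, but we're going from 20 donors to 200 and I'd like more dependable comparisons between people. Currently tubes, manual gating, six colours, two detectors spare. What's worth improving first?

Standardise sample handling, batch controls and the panel first, because these errors can't be repaired during analysis.

1. Fix the time from venepuncture to processing, ideally under eight hours, along with cell numbers, stimulation time and brefeldin timing.
2. Include a frozen CMV-responsive reference donor in every run, plus unstimulated and positive controls for each person. Buy single peptide and antibody lots.
3. Move to 96-well plates with master mixes, comparing against tubes in about ten donors. Mix study groups across plates.
4. Use one spare detector for a fixable viability dye if you lack one. In the other, combine MR1/5-OP-RU tetramer and anti-TCRγδ to exclude MAIT and γδ cells before gating CD4 and CD8. By 24 hours, true responders can trigger IFN-γ in these bystanders, adding a donor-dependent signal that survives background subtraction. Its size with CMV is uncertain, so compare with and without exclusion. Alternatively, stimulate for about eight hours.
5. Hold bead targets constant and use one gating template, reviewed blind. Report background-subtracted frequencies, aiming for 100,000 T cells.

Record CMV serostatus too, since it will explain much of the variation between people.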